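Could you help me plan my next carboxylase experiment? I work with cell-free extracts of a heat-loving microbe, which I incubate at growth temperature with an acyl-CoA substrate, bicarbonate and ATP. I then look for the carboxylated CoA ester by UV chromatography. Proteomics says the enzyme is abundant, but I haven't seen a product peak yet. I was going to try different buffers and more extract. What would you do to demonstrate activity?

Look first for the free acid of your expected product, such as methylmalonate if your substrate is propionyl-CoA. Heated extracts can hydrolyze the new thioester before it builds up or is metabolized further, leaving an acid your UV method misses. More extract might simply speed that loss.

Supply [¹³C]bicarbonate, take a ten-minute time course, dry the samples without hot acid, and derivatize with MTBSTFA for GC-MS. Match the acid to a standard and correct for natural isotopes. A growing M+1 excess that depends on both ATP and your substrate demonstrates carboxylation qualitatively.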